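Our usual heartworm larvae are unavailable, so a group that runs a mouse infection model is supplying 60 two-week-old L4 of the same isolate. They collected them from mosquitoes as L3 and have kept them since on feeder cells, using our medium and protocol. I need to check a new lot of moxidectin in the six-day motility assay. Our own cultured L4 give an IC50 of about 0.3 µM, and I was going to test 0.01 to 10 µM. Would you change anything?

Keep your series centred on 0.3 µM. Use vehicle plus 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, with about seven larvae in each group.

A much higher range is needed when larvae have developed inside a host. Those are better grown than cultured larvae and can take tens of micromolar moxidectin to immobilise. Yours went straight from mosquitoes onto feeder cells, and they match your usual material in age, isolate and medium. Your existing IC50 is therefore the right guide, and crowding doses near 100 µM would waste larvae on the plateau.

Confirm that the larvae move normally after transport, and match the vehicle wells to the highest solvent concentration. On day six, fit the percentage immotile against concentration C using bottom + (top − bottom) × C/(IC50 + C). Make sure the responses span 50% and level off, then compare the estimate with your historical range. If it falls outside, test the old and new lots together on one batch before blaming the drug, since small groups give noisy estimates.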